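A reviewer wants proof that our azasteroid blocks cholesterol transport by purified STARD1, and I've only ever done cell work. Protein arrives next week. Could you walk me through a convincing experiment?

I'd show dose-dependent inhibition of sterol transfer between liposomes.

1. Extrude 100 nm donors (87.5% DOPC, 10% dehydroergosterol, 2.5% dansyl-PE) and DOPC acceptors in HEPES-buffered saline, pH 7.4.
2. Mix 100 µM lipid of each and follow falling FRET (excitation 310 nm, emission 525 nm).
3. Titrate STARD1 from 0.1 to 2 µM for transfer over several minutes. If sluggish, include 10% cardiolipin.
4. Preincubate protein for 15 minutes with 0.01 to 30 µM compound, matching DMSO at 1% or less.
5. Fit initial rates from three independent experiments, subtracting protein-free rates at each dose. Include vehicle and ideally an inactive analogue. If traces lag then accelerate, compound may be escaping into membranes, so try preincubating it with the liposomes and adding protein last.
6. Support direct binding with a thermal shift assay, read by circular dichroism because SYPRO Orange binds STARD1.

Dehydroergosterol is light-sensitive, so keep it dark. If the reviewer insists on cholesterol itself, confirm using radiolabelled cholesterol and separable liposomes.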